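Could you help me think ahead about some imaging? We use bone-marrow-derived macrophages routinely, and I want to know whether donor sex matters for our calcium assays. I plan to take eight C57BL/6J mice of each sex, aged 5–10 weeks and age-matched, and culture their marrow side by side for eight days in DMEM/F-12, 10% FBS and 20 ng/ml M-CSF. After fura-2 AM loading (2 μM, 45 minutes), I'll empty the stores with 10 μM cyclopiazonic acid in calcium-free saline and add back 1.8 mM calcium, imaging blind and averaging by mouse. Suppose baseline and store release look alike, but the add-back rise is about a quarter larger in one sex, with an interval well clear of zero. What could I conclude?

Let's start with what fura-2 sees, which is free cytosolic calcium. With the store pump blocked, our add-back rise reflects entry across the plasma membrane minus extrusion and mitochondrial uptake. If store-operated entry were absent, we would expect only a small leak, much like add-back without cyclopiazonic acid. If sex made no difference, the two sets of mouse averages should overlap.

Could the dye fake a difference? Heavier loading buffers calcium, and dye trapped in organelles compresses the ratio. However, ratioing removes most effects of cell thickness and dye amount, and a distortion large enough to give 25% should also disturb baseline or store release. Since those match, this is unlikely.

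We might also wonder whether eight days in M-CSF creates a difference that tissue macrophages lack. It could, but both sexes share the same medium and serum, so any divergence still traces back to the donor. And because your assays use these cultured cells, a difference that emerges in culture is exactly the kind that matters to you.

So we can conclude that donor sex affects the store-operated calcium rise in your bone-marrow-derived macrophages, by about a quarter under these conditions, without an evident difference in resting calcium or releasable stores. That justifies matching or stratifying by sex and reporting it. We wouldn't yet know whether the cause is channel activity, membrane potential or clearance, or whether it holds in vivo. If you want the mechanism, manganese quench would help separate entry from clearance.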